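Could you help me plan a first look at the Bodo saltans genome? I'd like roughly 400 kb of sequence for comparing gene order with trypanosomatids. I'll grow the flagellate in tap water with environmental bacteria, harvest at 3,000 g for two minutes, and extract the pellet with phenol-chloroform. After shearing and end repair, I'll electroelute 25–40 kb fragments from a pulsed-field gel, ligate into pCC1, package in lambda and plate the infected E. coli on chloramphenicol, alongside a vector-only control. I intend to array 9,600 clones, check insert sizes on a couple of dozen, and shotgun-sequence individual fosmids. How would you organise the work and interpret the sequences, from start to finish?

The library will reflect the DNA in your pellet, so I would start by estimating what sediments. At 3,000 g for two minutes, flagellates should pellet efficiently, but a micron-sized bacterium also travels roughly two centimetres, and clumps go further. Perhaps a fifth to a half of the bacteria could come down, besides those attached or ingested.

A Bodo cell holds roughly 0.04–0.08 pg of DNA against about 0.005 pg per bacterium, so only ten or so bacteria match one flagellate. If the culture contains 10–100 bacteria per flagellate and a third pellet, roughly 20–80% of the DNA would be bacterial. It will clone well, and neither insert sizing nor the vector-only control will reveal it.

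Clone numbers are ample, however. At 35 kb each, 9,600 clones contain about 340 Mb. Even if only a fifth are Bodo, that is about 1,900 clones, and you need around twelve. The danger is choosing them blindly.

I would harvest when grazing has thinned the bacteria, remove flocs, and wash with slower spins, checking recovery microscopically. Extract gently, aiming for several micrograms of Bodo DNA, which requires roughly 100 million cells. Build and size-check the library as planned, then end-sequence about 96 clones before any shotgun work. Reject those with convincing bacterial matches and favour those with kinetoplastid protein matches, treating unmatched ends as unresolved. Sequence 12–15 verified, nonoverlapping fosmids to about tenfold coverage and close the gaps. Confirm their origin across each insert, since dense, intronless genes on one strand also describe bacterial operons. Only then compare orthologue order and orientation with Trypanosoma and Leishmania, so that bacterial inserts are not mistaken for lost synteny, and note that choosing recognisable ends somewhat favours conserved regions.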